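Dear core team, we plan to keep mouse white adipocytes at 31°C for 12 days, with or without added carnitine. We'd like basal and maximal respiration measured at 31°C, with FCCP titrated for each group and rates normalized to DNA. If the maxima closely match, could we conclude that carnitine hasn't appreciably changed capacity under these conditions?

An unsuitable FCCP dose could flatten a difference, but your titration handles that. Your request also resembles comparisons in which a common setting penalizes the group taken furthest from its accustomed conditions. That happens when adipocytes adapted to 31°C are compared with warm-grown controls at 37°C: their basal increase persists, but their higher maximum can be concealed, so a tie says little about capacity or reserve.

That trap requires cells to be assayed away from their culture temperature. Both your groups will live at 31°C and be measured there, so neither is displaced. We'll run the single temperature you requested and subtract non-mitochondrial respiration as usual. If the maxima agree within a narrow confidence interval, you can report no appreciable effect on capacity at 31°C.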